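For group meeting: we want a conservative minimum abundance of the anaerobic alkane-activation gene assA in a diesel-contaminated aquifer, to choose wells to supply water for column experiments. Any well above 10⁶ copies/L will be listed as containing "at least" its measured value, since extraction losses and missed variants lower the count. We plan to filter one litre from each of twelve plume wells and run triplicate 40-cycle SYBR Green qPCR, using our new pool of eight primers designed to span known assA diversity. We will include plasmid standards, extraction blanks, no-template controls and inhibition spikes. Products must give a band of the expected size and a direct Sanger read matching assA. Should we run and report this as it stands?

For "at least" to hold, nothing can push the count up by more than the losses push it down. Extraction losses and missed variants do lower it. But the instrument records when fluorescence from any double-stranded DNA crosses a threshold, relative to a standard, so let's see what could make a sample cross too early.

Eight primers offer plenty of chances for dimers. Still, if you used a hundredth of the extract, your cutoff would be around ten thousand copies per reaction before losses. That should come up well ahead of late dimers, and the no-template controls would expose early ones. The blanks cover contamination, and the spikes cover inhibition.

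What those controls can't show is what a new primer pool does with aquifer DNA. It could prime on unrelated sequences, and a diesel plume is also likely to hold relatives of assA, such as bssA, which could give similarly sized products. All of that would be counted as assA.

Would the band and Sanger read catch it? They would reject a grossly wrong product. But a matching read only identifies the dominant sequence that the sequencing primer can read. Many different minor products could disappear into the trace background or a faint smear while together contributing substantial fluorescence. And the mixture after forty cycles needn't match the mixture at threshold. So a well could contain assA, pass both checks and still be overcounted.

Then there's the standard. If the plasmid is supercoiled, it can amplify late and inflate every sample, even with a lovely straight calibration line. Might extraction losses outweigh all this? They might, but neither side has been measured. With half the DNA recovered and a fourfold overcount, a true 6 × 10⁵ copies/L becomes "at least 1.2 × 10⁶". That may still be a useful well, but the claim would be false.

So I'd run the survey with linearised standards and drop "at least", choosing the highest wells that pass your checks and reporting their values as qPCR estimates with assA presence confirmed by sequencing.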